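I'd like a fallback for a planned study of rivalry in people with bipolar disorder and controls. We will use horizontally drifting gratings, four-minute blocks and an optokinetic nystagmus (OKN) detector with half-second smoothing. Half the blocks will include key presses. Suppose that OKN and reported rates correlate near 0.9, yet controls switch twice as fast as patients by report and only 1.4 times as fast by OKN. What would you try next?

Two counts can agree about who is faster while disagreeing about how much, and correlation tests little beyond the first. Whenever a counter contributes some events of its own each minute and lets a percentage of real ones slip past, sparse records get topped up and busy ones get thinned.

Your patients would have the sparse records and your controls the busy ones. Taking 1.4 as the objective figure could lead you to dismiss a real perceptual difference as slow button pressing. OKN tends to overcount slow switchers and undercount fast ones even at your supposed correlation. That account of why is plausible but unproven, and the evidence is modest.

I would first plot OKN against reported rate, with the identity line, taking the slope as the detected fraction, h, and the intercept as false detections per minute, f. Add replay with physical reversals in both groups, because unreliable key presses also lower the slope.

Then match individual events within a window of about 1.5 seconds, centred on the typical lag and allowing for chance matches. Look at whether misses concentrate among closely spaced switches. If they don't, cutting your half-second smoothing may achieve nothing.

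Finally, compare h, f, blinks and tracking loss between groups. Where errors agree, estimate the ratio as (controls − f)/(patients − f). Where they differ, first correct each group by its own (measured − f)/h. Bootstrap participants through both stages, and give the raw ratio alongside the corrected one.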